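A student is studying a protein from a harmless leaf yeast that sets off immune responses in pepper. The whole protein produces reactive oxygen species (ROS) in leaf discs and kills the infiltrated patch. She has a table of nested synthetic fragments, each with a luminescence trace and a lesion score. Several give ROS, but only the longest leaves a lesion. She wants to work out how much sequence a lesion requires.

Consider what produces each score. Death depends on sequence, dose and the form in which the sequence reaches the tissue. A green patch therefore means either that necessary residues are missing or that sufficient residues failed in that form at that dose.

ROS cannot separate these cases, since a free peptide can elicit ROS yet kill only when fused to a carrier. Stability or conformation might explain this, but both are untested, and the evidence covers one protein family.

To isolate length, she must hold dose constant in a format that supports killing. She should keep peptides for ROS and purify each fragment attached to His-tagged maltose-binding protein (MBP). She should infiltrate these equally, well above the whole protein's half-maximal dose, for example at 1 µM if that dose is tens of nanomolar.

Each remaining explanation demands a control. Identically purified MBP tests for background injury, a longer killing fusion proves that the leaf responds, and mass measurement excludes a lost insert. Only then do repeated negatives locate a boundary, which holds for fusions at that dose.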